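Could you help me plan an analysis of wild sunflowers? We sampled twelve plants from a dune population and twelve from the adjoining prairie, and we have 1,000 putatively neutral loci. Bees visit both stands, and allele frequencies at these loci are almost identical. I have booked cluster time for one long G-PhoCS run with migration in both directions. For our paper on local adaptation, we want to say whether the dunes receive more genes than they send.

Those similar frequencies could mean more than one effective migrant per generation. At that level, one run may show a convincing imbalance that the next shrinks or reverses, probably because little directional information survives so much mixing. I would proceed as follows.

1. Rebook the cluster for three or more chains, each with its own seed.
2. Within each chain, multiply each scaled migration rate by the recipient's θ and divide by four to obtain Nm. If either value exceeds about 1, question both.
3. Display the chains side by side, leaving disagreements unpooled.
4. Because that boundary is rough and not widely tested, simulate your own sizes, divergence time and sampling. Cover unidirectional and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10. Fit replicates with unchanged settings, looking for wrong directions and spurious imbalance.
5. Seek separate support for extensive exchange from a site-frequency-spectrum model.

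Unless the chains and simulations both justify more, your paper should say that gene flow is high enough to limit neutral differentiation, and leave its precise size and direction open.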